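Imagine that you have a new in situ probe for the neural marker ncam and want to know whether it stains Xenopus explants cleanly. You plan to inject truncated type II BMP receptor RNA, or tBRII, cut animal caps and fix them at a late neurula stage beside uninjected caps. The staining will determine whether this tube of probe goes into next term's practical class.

Staining differences like these arise because an untreated cap becomes epidermis, whereas a cap expressing tBRII makes neural tissue. You get one sample that contains your target transcript and another that should have little or none.

Now, you may remember that tBRII dampens Activin/Nodal signaling in addition to BMP signaling. That matters whenever you want to say that BMP inhibition alone caused an outcome. You would then blot for both phospho-Smad2 and phospho-Smad1/5/8 yourself, particularly as results depend somewhat on the lab.

But look at what we're deciding today. We are testing a tube of probe, and the caps simply supply neural tissue. The probe will hybridize to ncam RNA whichever pathway switched the gene on.

So use the ordinary controls. Include a sense probe to reveal background, add whole embryos to confirm the expected neural pattern, and develop everything for the same time. If the injected caps and the embryonic nervous system stain while the negative controls stay pale, use the probe in class.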